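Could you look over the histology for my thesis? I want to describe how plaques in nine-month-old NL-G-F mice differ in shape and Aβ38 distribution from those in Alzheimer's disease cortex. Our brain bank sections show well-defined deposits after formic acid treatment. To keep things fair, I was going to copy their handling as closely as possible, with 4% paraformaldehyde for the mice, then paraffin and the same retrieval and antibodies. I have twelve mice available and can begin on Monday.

Matching the protocol will not guarantee matching preservation. Human plaques tolerate this sort of handling, but in NL-G-F mice paraformaldehyde plus formic acid tends to give diffuse N-terminal staining and an Aβ38 haze around an Aβ42 core. You could easily write that up as a species difference. Fix the mice in Davidson's or Bouin's fluid, either of which gives solid plaques.

1. Make Davidson's from two parts 37% formaldehyde, three parts 95% ethanol, one part glacial acetic acid and three parts water.
2. Flush each mouse with saline and put the brain straight into fixative for a day. About twenty times the tissue volume, at room temperature, is a reasonable start.
3. Split three or four of the brains, placing one half in Davidson's and the other in paraformaldehyde. These pairs are your key control.
4. Allow one hour in each of 70%, 80% and 90% ethanol, three absolute ethanol baths and three xylene baths. Embed, then cut sections about 6 µm thick.
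5. After dewaxing, retrieve for four minutes in 98% formic acid. Citrate autoclaving is no escape, because it barely exposes Aβ42 in this line and paraformaldehyde-fixed Aβ38 stays hazy.
6. Run an N-terminal Aβ stain and an Aβ38/Aβ42 double label. Aβ42 by itself changes too little to warn you.
7. Photograph both halves of each split brain without altering the settings, and examine borders and Aβ38 signal. Use thioflavin S on adjacent sections, omitting formic acid, to verify dense cores.

Base the comparison with patients on the Davidson's material, and state how each tissue was fixed. Anything that shifts with fixative should not be credited to species or the Arctic mutation. The mechanism is unsettled and the evidence is descriptive, so include your paired images in the thesis. Should you end up with paraformaldehyde blocks alone, describe their diffuseness as possibly artefactual.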